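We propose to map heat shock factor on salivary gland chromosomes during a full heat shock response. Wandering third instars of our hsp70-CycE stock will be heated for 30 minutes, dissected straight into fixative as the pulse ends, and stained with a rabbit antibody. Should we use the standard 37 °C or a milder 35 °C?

Review. Whenever the stronger of two treatments is also the customary one, I ask whether it overshoots, because stress can cancel the benefit of a larger dose. Gourd seeds soaked in a dense suspension of gene-silencing bacteria give fewer silenced plants than those in a dilute one, possibly for that reason. This fly stock has its own example: 37 °C synchronizes S phase worse than 35 °C, probably because cells resume transcription at different times afterwards.

That problem needs a recovery period in which cells can drift apart, and this proposal has none. The glands are fixed as heating stops, and the factor binds its sites within minutes of heating, while other transcription is shutting down.

Use 37 °C for 30 minutes, which gives the full response that you want, and fix and stain as proposed.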